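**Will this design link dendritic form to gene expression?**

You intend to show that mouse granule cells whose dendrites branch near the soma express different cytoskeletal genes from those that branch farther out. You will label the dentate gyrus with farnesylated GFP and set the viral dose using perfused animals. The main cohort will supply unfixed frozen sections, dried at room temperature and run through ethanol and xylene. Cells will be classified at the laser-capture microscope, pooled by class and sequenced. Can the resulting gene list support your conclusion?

**Problem.** The plan will fail at classification, before there is any meaningful gene list. Farnesylated GFP, like soluble GFP and mCherry, becomes undetectable in fresh-frozen mouse brain processed this way. Your perfused animals may show excellent dendrites and give no warning. Sequencing cannot recover branching classes that you could not see when collecting.

**Remedy.**

1. Replace the reporter before injecting the cohort. This is the essential change. Use eNpHR3.0-YFP or ChR2-YFP, in which direct fusion to a transmembrane protein keeps the somata and dendrites of granule cells visible.
2. Adjust the dose to label roughly 10% of granule cells, so that neighboring branches can be distinguished.
3. Verify expression in a brain perfused with paraformaldehyde before freezing. If it is dark, sort out expression and imaging before going further.
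4. Rehearse on unfixed tissue. Put 10–12 µm sections on glass and, immediately before capture, air-dry for five minutes. Follow with 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute. If your facility requires membrane slides, test those first.
5. Accept only cells whose dendrite can be followed from the soma to its first branch within the section.
6. Use the same fusion for both pools, and draw both from each animal. These reporters are functional pumps or channels and may affect transcripts, so describe the result as a comparison among cells expressing the fusion.

**Could different handling save the original plan?** Embedding fresh and keeping sections frozen until rapid dehydration, as part of a carefully optimized procedure, can leave somata marked by soluble tdTomato or, more diffusely, EGFP. That procedure is worth piloting with an existing reporter when cell bodies are enough, but it gives no assurance of dendrites. Your conclusion rests on branch points, so change to a fusion and start the main cohort once you can score them on dehydrated slides.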